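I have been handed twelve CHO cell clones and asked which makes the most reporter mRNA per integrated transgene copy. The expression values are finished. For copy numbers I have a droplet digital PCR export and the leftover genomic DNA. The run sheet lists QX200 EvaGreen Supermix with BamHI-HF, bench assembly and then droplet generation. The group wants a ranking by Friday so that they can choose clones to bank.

I could just divide expression by copy number, but I doubt the denominator. Transgenes often integrate in tandem, and BamHI-HF may hardly cut in that supermix at room temperature. A whole array would then count as one copy, making its clone look undeservedly efficient. The evidence for poor cutting is thin and the size of the bias is unknown, so I cannot apply a correction factor.

I will first confirm on the map that BamHI cuts between copies and spares the target and reference amplicons. Next I will mix about 140 ng of DNA with 5.5 U of enzyme in 22 µL of 1× supermix, in duplicate. One tube gets 15 minutes on the bench, and the other gets 15 minutes at 37 °C. My gel also needs untreated DNA and a digest in the enzyme's own buffer.

If only the warmed tube smears like that digest, I will rerun every clone with warming before partitioning, watching the blanks for extra positives. Smearing does not guarantee separated repeats, so I want agreement with a predigested aliquot before I rank anything.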